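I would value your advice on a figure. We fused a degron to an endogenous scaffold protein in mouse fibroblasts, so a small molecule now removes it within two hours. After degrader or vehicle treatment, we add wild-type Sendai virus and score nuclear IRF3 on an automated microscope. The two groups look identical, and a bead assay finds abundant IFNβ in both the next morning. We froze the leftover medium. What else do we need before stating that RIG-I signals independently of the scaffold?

You chiefly need to challenge the depleted cells with something besides wild-type Sendai. That virus can elicit full interferon secretion when a contributing protein is absent, and using a degron gives no protection against this. Your images cannot settle the question either, because IRF3 activation can survive defects in NF-κB or IRF7.

1. Repeat the degrader and vehicle comparison with wild-type Sendai and established strains deficient in the C or V interferon antagonist, keeping dose and timing matched. On the same plates, use Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which is free of viral proteins. Transfect long poly I:C to examine MDA5 too.

2. Add IL-6 and IFNα to your bead panel, beginning with the frozen medium. If IL-6 is low, confirm the NF-κB defect by DNA binding or IκBα transcripts. Judge this branch separately from interferon.

3. Keep the IRF3 imaging, and follow IRF7 through IFNα transcripts other than α4. Collect early samples and secreted protein, because a transcript difference can reverse by 24 hours.

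4. Express IRF7 equally in both groups to measure its phosphorylation, since resting fibroblasts have little. Divide phospho-IRF7 at each time by total IRF7 at time zero. Stimulation degrades IRF7, so later totals would inflate the ratio.

5. Restore the scaffold by washout or with an untagged copy, and repeat whichever stimulus exposed a defect. Also check whether depleted cells restrain viral replication less well.

Defects that appear with several stimuli and disappear on restoration support a contribution, with any remaining interferon suggesting a parallel route. Uniformly normal responses support dispensability in these fibroblasts, though redundancy is possible.

The masking rests on limited work with one adaptor, and viral antagonism is only a plausible explanation, so I cannot predict your outcome. For now, the legend should say that nuclear IRF3 and IFNβ were unchanged with this virus at the dose and times tested.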